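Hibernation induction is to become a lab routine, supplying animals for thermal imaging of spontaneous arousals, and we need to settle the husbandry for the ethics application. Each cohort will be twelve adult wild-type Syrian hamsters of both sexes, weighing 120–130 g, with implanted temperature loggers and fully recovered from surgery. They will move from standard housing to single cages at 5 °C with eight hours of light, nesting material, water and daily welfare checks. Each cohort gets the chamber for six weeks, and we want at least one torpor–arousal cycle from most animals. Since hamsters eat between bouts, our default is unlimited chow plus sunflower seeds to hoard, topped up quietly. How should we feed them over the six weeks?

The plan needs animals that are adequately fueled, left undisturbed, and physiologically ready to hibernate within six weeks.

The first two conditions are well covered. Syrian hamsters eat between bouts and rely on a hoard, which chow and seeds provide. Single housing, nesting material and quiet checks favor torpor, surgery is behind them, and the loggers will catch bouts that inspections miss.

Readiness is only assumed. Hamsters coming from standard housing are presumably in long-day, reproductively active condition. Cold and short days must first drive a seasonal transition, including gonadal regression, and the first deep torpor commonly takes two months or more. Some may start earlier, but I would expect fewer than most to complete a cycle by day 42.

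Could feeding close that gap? Torpor saves energy, and a facultative hibernator with unlimited chow and seeds can afford to postpone it. Needing food between bouts does not mean that plenty encourages the first one. A shortage should favor entry, provided the animal has already built the heat-producing capacity to rewarm, which argues for cold acclimation first and restriction second.

How much time this saves is not calculable from physiology; it has been measured experimentally. With three weeks of cold followed by a sharp, stepped reduction, most hamsters of about 115–135 g begin hibernating some ten days later. Restricting after only a week often gives entry without sustained cycling.

I would therefore feed normally through day 20, remove stored food without dismantling nests, and offer 10 g on day 21, 5 g on day 22 and then 3 g each day. Water stays freely available. First bouts should come near day 31, within the chamber booking.

Failed arousal can be fatal, so the ethics application must specify the restriction and veterinary thresholds for weight loss and prolonged torpor. The schedule rests on limited evidence and the best food is unsettled, so I would trial a single food in a few animals and confirm spontaneous rewarming before making it routine.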